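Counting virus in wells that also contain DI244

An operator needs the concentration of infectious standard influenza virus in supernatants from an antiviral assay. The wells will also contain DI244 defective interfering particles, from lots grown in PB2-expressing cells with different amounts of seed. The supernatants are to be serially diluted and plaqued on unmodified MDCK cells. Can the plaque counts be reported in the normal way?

Yes. Plaque titers mislead when DI244 itself is counted on PB2-supplying cells and the count is taken as potency, since very lightly seeded lots titer normally but interfere weakly. Here the plates hold unmodified MDCK cells. Defective particles cannot form plaques on them, with or without the interfering segment, so the plaques represent standard virus. Choose a dilution with well-separated plaques and average the replicate wells. Multiply by the dilution factor, divide by the inoculum volume in milliliters, and report the result as plaque-forming units per milliliter.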